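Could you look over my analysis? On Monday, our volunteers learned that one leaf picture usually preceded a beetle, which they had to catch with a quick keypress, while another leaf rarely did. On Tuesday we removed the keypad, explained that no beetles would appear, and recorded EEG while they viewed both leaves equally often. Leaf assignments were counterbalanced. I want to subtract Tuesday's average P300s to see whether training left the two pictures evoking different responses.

During speeded responding, a cue's P300 can reflect whether someone uses it to prepare on that trial. That is when you would compare cues at equal response times, and quick with slow responses to one cue. Your Tuesday viewers had no keypad and expected no target, so go ahead with your subtraction.

Take each person's parieto-occipital mean at 300–600 ms, compute usual-beetle leaf minus rare-beetle leaf, and report the group mean with its confidence interval. Evidence on such effects varies across labs, so check that both counterbalancing groups agree.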